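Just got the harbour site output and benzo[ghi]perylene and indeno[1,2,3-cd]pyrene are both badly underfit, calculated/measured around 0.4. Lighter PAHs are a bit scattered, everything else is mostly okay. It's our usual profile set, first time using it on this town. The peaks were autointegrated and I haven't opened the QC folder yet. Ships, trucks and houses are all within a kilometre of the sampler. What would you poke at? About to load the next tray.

My bet is a local source that your usual profiles don't capture, but open the QC folder before loading the tray, since an instrument problem would affect that run too.

Spend ten minutes on two badly fitted samples, a blank and the nearest check standard. Look at the m/z 276 baselines and peak assignments, and whether dibenz[a,h]anthracene is contributing to the indeno peak. Check the heavy internal standard too, since a low area inflates both results. You're looking for something that makes them about 2.5 times too high. Reintegrate if needed, and if the late peaks tail or the standard fails, change the liner, trim the column and recheck. If it's all clean, load the tray and try these in order:

- Household wood or coal burning may be missing or poorly represented. See whether the shortfall grows on cold days and tracks levoglucosan or picene, then try a profile matching the local fuel. If the houses burn natural gas or LPG, include that too, since it can supply heavy PAHs with very little OC and has no unique tracer.
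- Petrol exhaust may be underrepresented, especially from older cars, scooters or small boats. High coronene supports this. Try a non-catalyst or high-emitter profile.
- Ships may need their own profile. Look for a shortfall with harbour winds, and with vanadium and nickel if they burn heavy fuel oil. Trucks are less likely, as diesel exhaust is usually poor in these two PAHs.

The quickest clue is the measured ratio of indeno to the sum of the pair. Around 0.2 suggests petrol, 0.35 to 0.5 diesel or oil, and above 0.5 wood or coal, though mixtures blur this. Scatter in the lighter PAHs is common because they partition into the gas phase.

If no profile helps, run with and without the pair and report the difference. Watch the other sources' tracers as you do, because the model may already be inflating one source to chase these two.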